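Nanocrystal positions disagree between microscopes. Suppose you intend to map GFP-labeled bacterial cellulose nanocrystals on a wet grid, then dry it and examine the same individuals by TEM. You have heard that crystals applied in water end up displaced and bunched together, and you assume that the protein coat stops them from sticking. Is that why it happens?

Mismatched images arise when crystals move, often into clumps, during the drying step. Poor adhesion of the protein coat to some grids is possible, though the more plausible account is that drying drags loosely attached crystals about. Drying before mapping sacrifices much of the fluorescence.

Gelatin reduces clumping and permits matching. Blend crystals at 0.002 mg/mL with an equal mass of 2% food-grade gelatin, hold at 45 °C for 15 minutes, and cool. Deposit this mixture on a finder grid, map it wet, and then dry it for TEM.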